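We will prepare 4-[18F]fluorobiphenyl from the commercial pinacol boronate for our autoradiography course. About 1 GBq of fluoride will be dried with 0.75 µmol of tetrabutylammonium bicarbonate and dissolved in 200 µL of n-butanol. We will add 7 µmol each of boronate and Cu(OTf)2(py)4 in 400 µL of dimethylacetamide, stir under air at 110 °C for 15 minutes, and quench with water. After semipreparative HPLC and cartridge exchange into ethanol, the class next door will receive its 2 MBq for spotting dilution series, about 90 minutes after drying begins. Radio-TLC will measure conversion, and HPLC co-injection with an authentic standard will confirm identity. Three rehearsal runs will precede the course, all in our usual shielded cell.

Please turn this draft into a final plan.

Your synthesis looks sound as drafted. Excess base can suppress copper-mediated fluorination, but 0.75 µmol of bicarbonate against 7 µmol of copper is modest, and butanol in dimethylacetamide under air suits this chemistry. Yield is hardly a concern: after 90 minutes, decay leaves about 570 MBq, so an overall recovery below one percent would supply the class. Biphenyl from protodeboronation may elute near the product, but it is not radioactive and would not affect a dilution series.

The less certain step comes after delivery, because the product must stay where the students spot it. Fluorobiphenyl is a small, nonpolar aromatic with appreciable vapor pressure, even though it is a solid in bulk. At tracer level there is so little material that a substantial fraction could evaporate with the ethanol or during exposure, especially from glass or plastic. The risk is faint or nonproportional spots, along with contamination of the imaging screen and some airborne activity in the classroom. Radio-TLC and co-injection could both look excellent without revealing this. I am unsure how large the loss would be, since it depends strongly on the surface, but silica should hold the compound much better.

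Keep the drying, labeling, purification, identity check and three rehearsals as written. Specify silica TLC plates for spotting, sealed under thin polyester film as soon as the ethanol has evaporated. Then carry the first rehearsal through to an image, spotting the series in a hood and exposing it immediately and again after an interval as long as the class. If the series is linear and the decay-corrected signals agree within about ten percent, use that procedure for the course. Otherwise, this compound should not go to the open classroom for spotting.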